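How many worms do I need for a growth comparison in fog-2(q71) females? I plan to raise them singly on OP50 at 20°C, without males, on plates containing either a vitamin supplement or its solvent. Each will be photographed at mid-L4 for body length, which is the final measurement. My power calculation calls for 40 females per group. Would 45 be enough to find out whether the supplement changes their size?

Most people would take the calculated number and add a few spares for handling accidents, and that is the right choice here.

These females need much larger cohorts when the aim is to record deaths from old age. Under your culture conditions, expect over half of unmated adults to rupture at the vulva, and about half of briefly mated ones to die from eggs hatching inside them. A lifespan assay should therefore budget for only 40–45% of either group dying of old age. Results differ between labs, so you would check that figure first by following a small pilot until death.

Your last photograph, however, is taken at L4. Both of those losses occur in adults, so neither can remove an animal before you have its length. Doubling the cohort to cover them would only add picking.

Make sure that your count refers to females, since a fog-2 stock also produces males, and use the same staging criteria in both groups. Then go ahead with 45 females per group.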